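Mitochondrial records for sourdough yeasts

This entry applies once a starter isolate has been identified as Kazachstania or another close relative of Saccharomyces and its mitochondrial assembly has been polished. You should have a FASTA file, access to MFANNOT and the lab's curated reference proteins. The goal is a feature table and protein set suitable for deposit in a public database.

The usual choice is to run MFANNOT with table 3 and deposit its output. Under that table, however, the program accepts AUA as an initiator. AUA is frequent in AT-rich spacers and has not been established as a start in these genes, so many predictions acquire a false N-terminal extension. Follow these steps to avoid it.

1. Set the coordinates by running MFANNOT with `-g 4`. This step matters most, because it removes the AUA starts. It adds no premature stops, since the two tables share their stop codons and both read UGA as tryptophan.

2. Determine the isolate's real code with Codetta or conserved alignment positions, because the annotation setting says nothing about its biology. Choose table 3 if CUN encodes threonine and table 4 if it encodes leucine. Consider a custom table if CUN is reassigned while AUA still appears to encode isoleucine. Treat calls for rare codons as tentative.

3. Extract the exons from step 1, join them and translate with the code from step 2. For a table 3 isolate, delete MFANNOT's proteins, which are wrong at every CUN and AUA.

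4. Correct the translation table in the feature file, or anyone translating the deposited record will recreate those errors.

5. Check that core genes begin with AUG, and align them with the references. A false extension stays in frame, so it shows as an overhang while passing a search for internal stops. Accept another initiator only on direct evidence.

6. Inspect truncations, readthroughs and introns by hand, since changing tables does not repair them. Some Kazachstania have genuine +1 frameshifts that need manual annotation.

7. Apply the same checks to any published records you include, because they may contain misplaced starts of their own.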